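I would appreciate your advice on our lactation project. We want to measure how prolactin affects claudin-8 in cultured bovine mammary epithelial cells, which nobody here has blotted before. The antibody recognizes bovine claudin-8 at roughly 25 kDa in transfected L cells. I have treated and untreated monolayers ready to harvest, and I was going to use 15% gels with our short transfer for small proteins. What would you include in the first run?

Use a gradient gel, probe the whole membrane, and include knockdown lanes to tell you which band is claudin-8. Mammary cells make several claudins, and claudin assemblies sometimes persist through SDS-PAGE at multiples of the monomer mass. Your L cells cannot predict that, and your small-protein protocol could leave such a complex behind in the gel. I cannot say whether bovine claudin-8 behaves this way, as many claudins do run as monomers.

1. Prepare mammary cultures with two separate claudin-8 siRNAs and a non-targeting control, matched for density and differentiation. Confirm depletion by RT-qPCR.
2. Run them beside the L-cell lysate, with separation and transfer suitable for about 15 to 250 kDa.
3. Accept any band that both siRNAs reduce, and look for a matching loss of junctional immunofluorescence.
4. Measure those bands in your prolactin comparison, normalized to total protein.
5. Report their apparent sizes and how you lysed, reduced and heated the samples.

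If a high band passes this test, it is compatible with an oligomer, although its composition will remain unknown.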